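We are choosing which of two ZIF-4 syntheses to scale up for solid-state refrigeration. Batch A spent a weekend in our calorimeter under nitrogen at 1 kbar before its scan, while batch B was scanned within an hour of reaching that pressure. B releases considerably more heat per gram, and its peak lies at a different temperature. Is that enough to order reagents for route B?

Not yet, because you may be ranking exposure times. Nitrogen entering the pores can lastingly shift the transition and deactivate much of the powder within hours, partly by forming a dense polymorph.

Expose fresh portions of both batches for increasing times until wide ambient-pressure scans stop changing. Then use diffraction above and below each new transition to find the active mass fraction, f = 1 − w(dense) − w(untransformed). Rank them for nitrogen service by post-exposure entropy change per total mass, and divide by f to see whether inactive material explains any difference.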